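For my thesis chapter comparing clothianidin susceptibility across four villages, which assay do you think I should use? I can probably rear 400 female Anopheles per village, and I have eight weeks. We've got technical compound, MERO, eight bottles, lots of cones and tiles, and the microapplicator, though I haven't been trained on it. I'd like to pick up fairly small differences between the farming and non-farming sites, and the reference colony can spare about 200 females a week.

I'd run a concentration-response bottle assay with MERO. The standard 4 µg dose may kill nearly everything and hide small differences. On tiles, clothianidin can be ten to over a hundred times weaker and more sensitive to MERO concentration, so you'd spend scarce females recalibrating both. Topical dosing is precise, but only worthwhile if someone can train you immediately.

Spend two weeks finding six concentrations spanning roughly 10 to 90% mortality, using reference and spare field females. Keep MERO at 800 ppm throughout, including controls, because changing it shifts the LC50 even in bottles.

Each run then uses six doses, one control and one reference bottle at a fixed mid-range dose. With 18 females per bottle, three runs take 378 per village. Expose females aged three to five days for one hour, scoring at 24 hours.

Alternate villages across days, compare LC50 ratios with confidence intervals, and identify species, since species composition can mimic a farming effect.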